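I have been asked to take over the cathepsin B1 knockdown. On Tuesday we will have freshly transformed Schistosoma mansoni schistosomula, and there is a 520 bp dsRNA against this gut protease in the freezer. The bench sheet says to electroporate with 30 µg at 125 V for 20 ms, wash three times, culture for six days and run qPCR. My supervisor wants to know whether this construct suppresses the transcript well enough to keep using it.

A quick run from that sheet could condemn a perfectly good construct. I would expect only 0–15% knockdown, because the washes remove the dsRNA that does most of the work. Larvae this young are silenced mainly by sitting in it, probably because they start swallowing almost at once. Electroporation recipes can hide this, since emptying a 30 µg cuvette into 1 ml of medium supplies a full soaking dose.

So I will leave out the pulse and put about 400 worms in 1 ml of Basch Medium 169 with 5% serum, keeping dsRNA at 30 µg/ml for all six days. A matched well gets irrelevant dsRNA. For a gut transcript, I expect to lose more than three quarters. My primers must lie outside the construct, or leftover template DNA could mask the drop.

That expectation comes from a single lab, and others report mixed outcomes. I will therefore also run the bench sheet's version, with its own control, to see what the pulse achieves here before I judge the construct.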